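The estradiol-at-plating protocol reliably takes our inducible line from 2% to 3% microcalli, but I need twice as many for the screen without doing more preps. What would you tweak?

I'd tweak plating density, nurse cells and the day of induction first. Induction already works, but most cells still fail, so my bet is that survival and early division leave the most room for improvement.

Assuming these are protoplasts, try half, the same and twice your usual density, embedded in thin alginate if they aren't already. Cells support each other's division, but crowded cultures brown and stall. For the nurse treatment, put actively dividing cells of the same species behind a membrane insert so they can't contaminate the screen. If you have no suitable culture, try 0.1 to 1 µM phytosulfokine, which supplies part of the same benefit.

For timing, try withholding estradiol until just before the first divisions, around day four in Arabidopsis mesophyll protoplasts. Depending on the gene, expression may help more when cells are ready to divide. A single dose may also fade or be washed out, so compare it with fresh estradiol every two or three days for the first week or so. Include a 48-hour pulse followed by washout, and a low dose such as 0.1 µM, since prolonged or strong expression of some regulators cancels the benefit. Keep the solvent matched and at or below 0.1%.

You can test all this from one prep in small wells, with three wells per treatment alongside your current protocol and an uninduced control. Score microcalli per starting cell, because denser wells can look better while wasting material. Check viability on day two and divisions around day seven. Early death points to digestion or handling, so shorten the digest and spin gently, at about 100 g. Living cells that never divide point to density or induction. Small clusters that stall need weekly feeding, with the osmoticum lowered gradually.

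Combine the best two changes on your next prep, since two 40% gains would roughly double the yield if they stack, and check that the calli still suit your screen. If you remain near 3%, get more cells from each prep by digesting twice the tissue in twice the enzyme volume.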